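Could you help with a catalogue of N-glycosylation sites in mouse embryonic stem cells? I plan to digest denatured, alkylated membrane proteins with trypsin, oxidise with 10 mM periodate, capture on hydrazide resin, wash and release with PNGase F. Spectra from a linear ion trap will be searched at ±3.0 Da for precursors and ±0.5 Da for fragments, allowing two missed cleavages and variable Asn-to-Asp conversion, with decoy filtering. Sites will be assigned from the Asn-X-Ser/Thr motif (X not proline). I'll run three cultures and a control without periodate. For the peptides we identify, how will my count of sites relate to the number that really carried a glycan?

Let's start with what tells us that a peptide carried a glycan. PNGase F converts the occupied Asn to Asp, adding 0.98 Da. Our ±3.0 Da precursor window can't distinguish that, and the fragments give useful but imperfect evidence. Most of our confidence therefore comes from the chemistry: the peptide bound after oxidation, survived washing, came off with PNGase F and contains a sequon. With one sequon, we have essentially one place to put the glycan.

What if there are two? One glycan is enough for capture, so we might count an empty neighbour. For this to distort the catalogue badly, such peptides would have to be common. If we allow roughly one sequon per 100 extracellular residues and 15 to 20 residues per peptide, only about one peptide in six to ten will have a second. Missed cleavages raise that somewhat, but often both sequons really are occupied. If a third of the extra ones are empty, we overcount by roughly 3–5%.

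We might also carry through unglycosylated peptides, and spontaneous deamidation can mimic the enzyme's mark. But they must survive the washes and happen to contain a sequon, which only around a tenth of ordinary peptides do. Even if a fifth of our identifications were background, they would add just a few per cent, and the control without periodate will flag many of them.

So, for the peptides we identify, our count should be close to the number of sites that really carried a glycan, probably high by several per cent. We should remove peptides recovered comparably without periodate and mark multi-sequon assignments as ambiguous unless the fragments resolve them. Each accepted site was glycosylated on at least some copies of the protein, though we won't know what fraction.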